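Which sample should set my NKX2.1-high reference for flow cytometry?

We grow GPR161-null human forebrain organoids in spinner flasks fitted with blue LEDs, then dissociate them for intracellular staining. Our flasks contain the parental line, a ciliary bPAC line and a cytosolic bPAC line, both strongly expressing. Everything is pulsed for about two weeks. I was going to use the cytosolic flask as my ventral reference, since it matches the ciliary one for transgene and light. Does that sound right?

Best answer: Use the illuminated parental flask. Your cytosolic flask is receiving a dorsalising treatment too. Although cAMP outside cilia can leave Hedgehog signalling alone in other systems, prolonged elevation in these organoids reduces ventral progenitors, whether from either bPAC or from forskolin. Counting by flow does not change that, and your reference could have few positive cells, understating the ciliary rescue. The size of the effect is poorly established, so add a dark flask for each line and calculate dark minus lit NKX2.1-positive fraction before calling any line unaffected.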